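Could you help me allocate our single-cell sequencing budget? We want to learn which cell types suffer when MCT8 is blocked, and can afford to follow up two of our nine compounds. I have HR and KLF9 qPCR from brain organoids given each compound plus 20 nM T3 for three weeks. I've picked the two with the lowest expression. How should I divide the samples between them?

Reselect the compounds before allocating samples. Chronic silychristin, an MCT8 blocker, can raise these transcripts above T3 alone, as deiodinase inhibition does, so your ranking may discard real blockers.

Retest all nine alongside T3 alone, silychristin and iopanoic acid. Sample medium 48 hours after the final complete change and calculate depletion = 1 − (T3 with organoids / T3 without organoids). Shortlist compounds that lower depletion without tissue loss. Prefer those leaving 3,3′-T2 / (3,3′-T2 + 3′-T1) unchanged, since a high share suggests deiodinase inhibition. Evidence is limited, so verify that your references differ. Then divide samples equally among your two choices and T3-only controls.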